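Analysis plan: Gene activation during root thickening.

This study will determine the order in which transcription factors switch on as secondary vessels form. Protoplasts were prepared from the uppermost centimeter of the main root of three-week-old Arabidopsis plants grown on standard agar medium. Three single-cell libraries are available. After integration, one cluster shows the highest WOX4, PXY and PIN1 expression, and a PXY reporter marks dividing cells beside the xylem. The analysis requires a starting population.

The starting population will be chosen from cambial markers. That choice can fail in debarked woody stems, where initials are largely lost and ray parenchyma expressing the same genes can pass for the origin. Such samples call for identifying endpoints against microdissected ray, vessel and fiber transcriptomes. Evidence for the reversal varies between laboratories, so anyone extending this plan to trees should test for it there. Normally grown Arabidopsis roots lack rays, so the confusion cannot occur here and those references are unnecessary.

We will annotate the WOX4/PXY/PIN1 cluster as cambium, retain it together with the xylem clusters, and calculate diffusion pseudotime from it. We will fit smooth expression curves along the vessel branch and rank transcription factors by when they first reach half their maximum.

Routine checks will establish whether meristem genes peak near the start, whether secondary-wall genes increase toward vessels, and whether each library gives a similar ranking. The resulting order will be reported as an inference from expression, pending lineage tracing.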